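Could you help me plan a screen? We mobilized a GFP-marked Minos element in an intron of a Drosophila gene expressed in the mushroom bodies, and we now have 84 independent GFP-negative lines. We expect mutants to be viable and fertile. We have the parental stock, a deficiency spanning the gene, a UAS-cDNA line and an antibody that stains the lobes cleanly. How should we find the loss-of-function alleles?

Most people would amplify across the insertion and keep deletions that reach an exon. However, a line can excise completely, retain all its exons and still lack detectable protein, for example through a small intronic lesion kilobases away. Its band would look normal, and viability would give you no warning. The most important choice is therefore to stain all 84 lines before discarding any.

1. Validate the antibody where the protein is abundant. Signal must vanish in a known null or, if the gene is expressed in embryos, in deficiency homozygotes.

2. Stain homozygous or excision-over-deficiency animals from every line, with positive and null controls in each batch. Run PCR alongside if you like.

3. In unsaturated images, calculate S as the structure's mean intensity minus background from the same image. Residual signal is (S_line − S_null)/(S_control − S_null). Set the cutoff from variation among control animals. Keep reproducibly reduced lines, and drop normally staining ones with no other sign of a lesion.

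4. Cross candidates to the deficiency and, if you can get one, an independent null. Compare staining and quantitative phenotypes with the matching heterozygotes. Keep lines that fail to complement, and test rescue with your cDNA.

5. Sequence the entire locus, including introns. Compare it with the parental chromosome and a precise excision, because the reference cannot separate new lesions from strain polymorphisms. That precise excision must itself have normal protein and phenotype.

6. If only a small noncoding change appears, check its conservation across Drosophila species. Keep a genetically confirmed allele however harmless it looks.

This warning rests on one characterized allele, so its frequency is unknown. Rescue implicates the gene without proving which change is causal, and blank staining could mean a strong hypomorph, so confirm key findings with another allele. Staining also misses inactive protein that keeps the epitope. If the antibody proves unreliable, start with PCR and accept possible losses.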